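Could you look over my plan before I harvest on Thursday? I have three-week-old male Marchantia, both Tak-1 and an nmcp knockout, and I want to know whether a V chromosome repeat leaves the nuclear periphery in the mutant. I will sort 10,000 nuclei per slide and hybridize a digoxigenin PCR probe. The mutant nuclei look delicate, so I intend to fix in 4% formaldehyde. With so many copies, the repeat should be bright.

Start both genotypes at 0.1% formaldehyde, which is 125 µL of 16% stock in 20 mL. Fixation that works for Tak-1 can erase the knockout's signal despite the copy number. Light fixation can recover it while leaving the wild-type locus compact and peripheral.

The evidence for 0.1% is qualitative and limited to one repeat, so on Thursday also fix both genotypes at 0.3% and 1%, keeping time and temperature equal. Count intact nuclei with signal, including diffuse patches. Then compare positions at one concentration that preserves DAPI outlines and gives high, similar detection in both.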